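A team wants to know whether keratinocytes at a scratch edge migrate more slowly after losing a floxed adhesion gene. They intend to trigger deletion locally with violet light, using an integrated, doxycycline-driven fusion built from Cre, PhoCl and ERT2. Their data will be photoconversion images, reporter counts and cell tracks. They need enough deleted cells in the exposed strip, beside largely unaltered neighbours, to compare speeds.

Suppose each PhoCl separates independently with probability p. Anchoring Cre at both ends frees p², whereas one shared site frees p. For an illustrative p of 0.2, that means 4% versus 20%, so red cells may remain undeleted.

Therefore, put full-length Cre first, then one PhoCl, then two ERT2 domains. Dark recombination grows with expression and would alter the neighbours, so use a low, 24-hour doxycycline pulse and illuminate promptly after washout. This model is unproven, so confirm switching against unlit controls five to six days later, before comparing speeds.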